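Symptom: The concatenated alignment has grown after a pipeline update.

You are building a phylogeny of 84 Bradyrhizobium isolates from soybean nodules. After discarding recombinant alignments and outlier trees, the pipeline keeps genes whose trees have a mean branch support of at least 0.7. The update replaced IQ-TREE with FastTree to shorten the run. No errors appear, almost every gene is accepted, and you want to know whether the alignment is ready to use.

Likely cause: The cutoff no longer means what it did. FastTree's SH-like supports average much higher than IQ-TREE's SH-aLRT supports, even when both run from 0 to 1. A threshold that rejects about half the genes under IQ-TREE can admit nearly all of them under FastTree.

Check: Plot the scores, and rescore a sample with IQ-TREE before calling these genes informative.

Fix: Rebuild the gene trees, one per core, with `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1`. Average each tree's internal supports, including zeros, divide by 100, and start with a cutoff of 0.7–0.75. Allow several times the runtime, or limit candidate models with `-mset`.

Workaround: If FastTree must stay, run `FastTree -nt -gtr -gamma` in double precision. Score about 50 representative genes with both programs and find the FastTree threshold that best matches IQ-TREE's decisions. This approach is untested, so confirm it on other genes, and abandon it if the rankings differ greatly.

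Afterward, record the program, model, cutoff and fraction retained.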